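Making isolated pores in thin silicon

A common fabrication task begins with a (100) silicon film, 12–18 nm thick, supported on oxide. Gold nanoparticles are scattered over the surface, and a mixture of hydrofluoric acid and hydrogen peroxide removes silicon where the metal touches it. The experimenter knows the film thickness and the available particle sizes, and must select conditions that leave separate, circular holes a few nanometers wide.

Set the peroxide near 20 mM while keeping the acid concentrated. The bulk criterion for straight pores, [HF]/([HF] + [H2O2]) > 0.7, is insufficient in these films. Near 0.15 M peroxide, large particles travel laterally, carving narrow slits that can extend for micrometers. The oxide probably halts their descent while surplus oxidant keeps them cutting.

1. Freshly combine 160 volumes of water, 320 of 49% HF and one of 30% H2O2. This mixture can be fatal on skin and demands full HF precautions.
2. Use particles wider than 1.1 film thicknesses, preferably 200 nm. In this bath they detach, leaving 4–5 nm pores. Particles below 0.8 film thicknesses sink through instead.
3. Shield exposed backside oxide and apply 10–20 µL for about 60 seconds.
4. Inspect SEM fields several micrometers across. A circular undercut in the oxide marks a round pore, whereas slits call for halving the peroxide at constant HF.

These conditions rest on qualitative evidence at one acid strength. Repeat the inspection and recalibrate whenever the acid, doping or catalyst changes.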